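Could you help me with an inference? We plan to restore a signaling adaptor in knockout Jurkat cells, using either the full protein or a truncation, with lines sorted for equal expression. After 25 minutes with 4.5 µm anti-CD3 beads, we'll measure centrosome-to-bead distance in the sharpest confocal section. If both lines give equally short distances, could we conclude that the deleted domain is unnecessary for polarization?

Unequal expression would be a reviewer's first objection, and your sorting answers it. The harder problem is that your readout records how close two things are, without recording which side of the membrane each is on. A particle carried into a cell can give the same small number as an organelle carried out to meet it.

If your truncation supports uptake but not polarization, its internal beads could pass for a rescue. You would then dismiss a domain that matters. The rescue might equally be real, but one section can't reliably tell you.

Because Jurkat cells can engulf anti-CD3 beads efficiently, you could claim only similar proximity, naming engulfment as an alternative explanation. Simply dropping cells with internal beads may leave an unrepresentative remainder.

To test the domain, compare both lines and the knockout on flat glass coated with 25 µg/ml anti-mouse IgG. Preincubate them with 1 µg/ml mouse anti-CD3 for 20 minutes on ice, and allow 15 minutes of contact at 37°C. Score at least 70 cells per line in z-stacks. A true rescue should bring the centrosome down to the center of the contact.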